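Adding 100 µM ferrous iron to an oxygenase assay looks harmless. But if the enzyme makes a ring containing an oxygen–oxygen bond, you may recover an isomer instead, probably because free iron opens that bond.

An unblocked primer also looks harmless when tagging RNA ends for sequencing. Yet it yields counterfeit tags, possibly because reverse transcriptase processes its end as well. In both, an active ingredient apparently finds a second target.

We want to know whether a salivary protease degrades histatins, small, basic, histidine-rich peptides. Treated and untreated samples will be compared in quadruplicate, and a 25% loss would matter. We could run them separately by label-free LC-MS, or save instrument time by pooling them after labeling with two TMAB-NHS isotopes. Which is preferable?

Pooling requires treating each sample with a different reactive preparation, and stray reactions could shrink the measured peaks unequally.

| Case | Agent | Second target | Misreading |
|---|---|---|---|
| Oxygenase | Iron | Probably the peroxide | Wrong product |
| Sequencing | Copying enzyme | Possibly the primer | False tag |
| Saliva | Tag impurities | Side chains | False or hidden cleavage |

TMAB-NHS impurities can iodinate His and Tyr and cyanylate Cys. The default is to exclude peptides containing them, unmodified forms too, which would eliminate the histatins. Choose label-free measurement. Your batches may be unaffected, but before relying on them, tag identical untreated aliquots, search for iodination (+125.897, +251.793 Da) and cyanylation (+24.995 Da), and require equal channels with negligible side products.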